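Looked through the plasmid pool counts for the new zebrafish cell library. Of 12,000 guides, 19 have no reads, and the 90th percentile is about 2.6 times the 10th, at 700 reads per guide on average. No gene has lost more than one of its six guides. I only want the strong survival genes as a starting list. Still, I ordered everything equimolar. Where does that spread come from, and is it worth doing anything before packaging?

Go ahead and package it. A 2.6-fold spread is very even, well inside the usual tenfold guideline, and with only 0.16% of guides missing, every gene still has at least five.

Equimolar is only the supplier's target. Oligos differ in synthesis yield, PCR favors some sequences, and cloning and bacterial growth add more variation. Counting noise contributes little at 700 reads per guide.

Rebalancing would gain you nothing, and reamplifying could widen the spread. To preserve what you have:

- Transduce about 20 million cells at 30% infection, titered on your zebrafish line, for 500 cells per guide.
- Keep at least 6 million cells at every passage and harvest.
- Measure dropout against these counts or an early cell sample, excluding guides starting below about 30 reads.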